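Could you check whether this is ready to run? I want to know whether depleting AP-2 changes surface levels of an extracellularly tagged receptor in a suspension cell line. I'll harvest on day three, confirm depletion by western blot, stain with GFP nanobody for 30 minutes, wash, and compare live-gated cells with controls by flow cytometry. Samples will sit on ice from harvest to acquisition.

Most people would ask first whether the knockdown worked, and your blot covers that.

What caught my eye was the use of total brightness to report one location. A stable label that moves elsewhere still gets counted. In animals that secrete a nanobody continuously, bound label enters cells with its receptor and can probably supply most of their fluorescence. Blocking endocytosis can then dim a cell without lowering its surface receptor.

That requires uptake while the nanobody is present. Your cells meet it only on ice, where endocytosis is effectively stopped, and they stay cold until measured. Receptor internalised during the preceding three days is out of reach in intact cells, so no fluorescent internal pool forms.

Go ahead as written. Compare median fluorescence between depleted and control cells, and read an increase as more receptor on the surface.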